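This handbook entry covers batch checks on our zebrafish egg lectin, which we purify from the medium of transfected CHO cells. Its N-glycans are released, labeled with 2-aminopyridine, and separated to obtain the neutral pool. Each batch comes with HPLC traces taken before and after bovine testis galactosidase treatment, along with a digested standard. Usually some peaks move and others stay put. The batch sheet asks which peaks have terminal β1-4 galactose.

Glycans made in zebrafish eggs can hide terminal galactose in an enzyme-resistant Galβ1-4Gal cap. This lectin is glycosylated by CHO cells, which do not make that cap, so score it normally.

1. Verify complete digestion of the standard, because it represents the linkage these cells make.
2. Compare with an inactive-enzyme aliquot to exclude retention drift.
3. Mark shifted peaks positive, since CHO N-glycan galactose is ordinarily linked β1-4 to GlcNAc.
4. Mark unshifted peaks negative, since standard CHO lines lack both the cap and appreciable Lewis x.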